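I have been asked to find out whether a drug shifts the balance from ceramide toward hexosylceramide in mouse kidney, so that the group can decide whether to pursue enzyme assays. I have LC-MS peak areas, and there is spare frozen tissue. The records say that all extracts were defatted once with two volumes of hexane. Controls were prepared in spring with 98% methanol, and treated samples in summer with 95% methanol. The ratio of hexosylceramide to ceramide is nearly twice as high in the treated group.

Ceramide retention in methanol falls steeply with water, while hexosylceramide retention barely changes. Against anhydrous solvent, I expect roughly three quarters of the ceramide signal at 2% water and under half at 5%. The solvent change alone could thus nearly double this ratio. A consistent shift across chain lengths would not reassure me, because the partition does that too.

I will re-extract both groups together, adding deuterated ceramide and a hexosylceramide standard beforehand. Each dried extract from 3 mg gets 2 mL of hexane and 1 mL of methanol with precisely 2% water, enough to shed most of the fat. After three 30-second vortexes and a five-minute spin, I will dry the lower phase under nitrogen at 30°C and reconstitute it.

My loss estimates are borrowed from pancreas, so I will also run pooled kidney in triplicate at 0%, 2% and 5% water, calculate methanol/(methanol + hexane) from corrected amounts, and confirm that the standards track. I will recommend enzyme assays only if the difference survives in the standard-corrected ratios.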